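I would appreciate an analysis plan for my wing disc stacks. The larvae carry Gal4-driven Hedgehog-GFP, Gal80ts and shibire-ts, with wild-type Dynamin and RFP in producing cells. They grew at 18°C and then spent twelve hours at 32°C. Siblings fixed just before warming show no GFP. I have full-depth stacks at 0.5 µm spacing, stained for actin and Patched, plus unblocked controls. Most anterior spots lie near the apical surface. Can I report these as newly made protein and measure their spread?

Most people would take the spots as new protein and measure their distances from the source, and that is right here. This reading fails when expression precedes the block. Such discs develop basal membrane accumulation, which may reflect old protein or greater dose and predicts poorly where new protein lies. Your Gal80ts kept expression off until warming, as the dark siblings confirm, so you can analyse the stacks you have.

1. Inspect XZ projections and choose representative display planes. Keep the whole epithelial depth for counting, since some puncta will be basolateral. Exclude overlying peripodial cells, which may also express the construct.
2. Set intensity and volume cutoffs on the unwarmed siblings so that few false spots survive. Try 0.03 µm³ as the minimum volume, then keep the settings fixed.
3. Segment the RFP source and calculate the shortest three-dimensional distance to it from every anterior particle.
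4. Bin the distances and divide each bin by that disc's total count before averaging. This stops particle-rich discs from dominating.
5. For each disc, calculate the median, the 90th percentile and the fraction within the high-Patched stripe, about 8 µm wide. Compare these with your unblocked controls. The far edge may extend by a few micrometres with little change in the median.
6. Score particles against cortical actin and Patched in orthogonal views. With an effective block, nearly all should be at cell surfaces, and cytoplasmic Patched-positive Hedgehog particles should be absent. If they remain, check how long the discs cooled before fixation.

The expectations for distance and surface association rest on limited evidence, so rely on your own controls and show the variation between discs. Describe the result as an apically biased distribution of newly made, tagged, Gal4-driven Hedgehog. Leave the transport route open, because the images record accumulation and fixation can destroy thin basal protrusions.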